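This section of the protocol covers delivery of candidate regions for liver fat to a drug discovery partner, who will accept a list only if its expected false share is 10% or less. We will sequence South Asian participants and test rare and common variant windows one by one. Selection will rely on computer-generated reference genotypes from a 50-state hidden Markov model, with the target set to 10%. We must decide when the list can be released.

The usual practice is to certify the list from the software setting, but the achieved rate can be higher. In simulated European-like sequencing analysed one window at a time, these reference genotypes, termed knockoffs, breach the target for both variant classes. Should our cohort share that behaviour, the list would miss the partner's standard.

Release will therefore depend on a few hundred traits simulated with known causal variants in a typical 200 kb of our data. For each variant class, we will average the fraction of selected windows holding no causal variant. Empty selections will count as zero, and we will increase effects if most runs are empty.

If either class fails, we will first try keeping one variant per cluster at |r| > 0.75 and generating five joint sets of sequential knockoffs. These add permuted residuals to each variant's prediction from its neighbours and their knockoffs.

A reviewer asks, "Can you promise the replacement will work in our participants?"

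No. It holds the target in thinned European-like simulations, and our population differs. We will recheck it and release the list only when both averages meet 10% within simulation error.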